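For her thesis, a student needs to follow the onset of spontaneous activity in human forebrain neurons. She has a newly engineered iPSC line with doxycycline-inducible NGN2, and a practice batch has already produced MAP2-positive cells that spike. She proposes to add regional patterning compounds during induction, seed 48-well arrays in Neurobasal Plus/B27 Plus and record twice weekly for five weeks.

**1. Which choices threaten her aim, and why?**

The seeding medium is the main hidden risk. Freshly induced neurons can still change regional identity, and Plus at this stage turns HOXA1 up and TBR1 down, even after good patterning. Its retinoids are a possible, unconfirmed explanation. Neither MAP2 nor spiking would warn her. She should postpone Plus for a week. She should also pattern before induction, because SMAD and WNT inhibition during induction raises FOXG1 only slightly.

**2. What should she do at the bench?**

She begins with six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, changing from E6 to N2B27 after the first day. XAV939 cannot replace IWP2, as it fails to prevent neural crest. Once the cells show PAX6 and FOXG1 with scant SOX10, she washes them and supplies 2 µg/mL doxycycline for two days.

She then spots 30,000 cells with dilute Matrigel onto each well's PEI-coated electrodes. The medium must be standard Neurobasal with B27 without vitamin A, supplemented with maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. Two days later, she replaces 70% with the same mixture. Five days after seeding, she applies 1 µg/mL mitomycin C for an hour, followed by a complete change to retinoid-free medium containing 100 nM RO4929097. Seven days after seeding, she starts Neurobasal Plus/B27 Plus, with half changes every four to five days.

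**3. How will she know it worked?**

Two weeks after seeding, FOXG1 and TBR1 should each label roughly 80% of cells, while HOXA1 and PRPH stay low. This supports telencephalic identity without proving cortical identity. CUX1/2 and BRN2 appear even without patterning, so they cannot decide the question. Experience is limited to a handful of lines, so she should compare markers under immediate, postponed and no Plus. She should also record for seven weeks, since activity may still be rising at five.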